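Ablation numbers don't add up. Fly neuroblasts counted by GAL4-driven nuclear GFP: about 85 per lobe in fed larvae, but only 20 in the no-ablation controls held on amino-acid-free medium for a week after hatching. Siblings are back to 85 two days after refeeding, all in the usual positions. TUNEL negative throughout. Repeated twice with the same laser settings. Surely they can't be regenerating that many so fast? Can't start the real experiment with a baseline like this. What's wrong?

The neuroblasts are almost certainly still there, but quiescent and no longer making enough GFP to count. Without dietary amino acids, most stay small and dormant after hatching, and many neuroblast drivers are weak in that state. Refeeding reactivates them, which fits the usual positions and negative TUNEL.

1. Stain starved, fed and refed brains for Deadpan, which marks quiescent neuroblasts too, and count in that channel without using GFP as a mask. Roughly 85 positive nuclei per starved lobe, mostly with little GFP, would settle it. Take 1 micron steps because the cells are small, and exclude Deadpan-positive intermediate progenitors in fed and refed brains.
2. Add anti-GFP and image at higher gain, since settings chosen for fed brains may miss dim cells. An EdU pulse can confirm quiescence, as only the four mushroom body neuroblasts and one lateral neuroblast per lobe should keep cycling.
3. Use Deadpan counts as the baseline. If staining is hard to score, count after two days of refeeding alongside matched controls. For live counts, a flip-out label triggered in the embryo may fade too, because the recombination is permanent but the GFP still needs continued expression. Before relying on one, check what fraction of Deadpan-positive neuroblasts it labels in each condition, including after the full week of starvation.

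If the same GAL4 drives your ablation, it may also be too weak to kill quiescent cells, and missing GFP would look like success. Ablate while the driver is active, or validate another in starved brains, and confirm the loss with Deadpan after refeeding.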